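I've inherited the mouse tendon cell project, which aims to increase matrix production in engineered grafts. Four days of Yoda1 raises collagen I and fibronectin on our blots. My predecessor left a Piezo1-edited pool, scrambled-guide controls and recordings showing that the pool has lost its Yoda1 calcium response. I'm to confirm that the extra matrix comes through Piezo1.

My first instinct is that the recordings settle it, and the prediction may well be right. Deleting Piezo1 often removes Yoda1 effects even this late. But I have minutes of evidence for four days of exposure, and protein responses can partly survive a knockout that clearly dampens early transcripts. Experience differs among groups, so I need to check tendon cells directly.

I'll plate both populations together, with several doses and matching vehicle, on three separate occasions. I'll take early RNA and day-four protein, compare baselines, and recheck calcium at each passage using the top dose, with ATP as a positive control.

Collagen, fibronectin and each transcript get their own retained fraction: log(treated/vehicle) in edited cells over log(treated/vehicle) in controls. I'll attach intervals and test genotype by treatment, matched by run. A value near zero with a strong control response supports Piezo1, and I'd confirm that by siRNA.

If collagen still rises, leftover functional cells could be responsible. I'll need validated null clones before blaming another target.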